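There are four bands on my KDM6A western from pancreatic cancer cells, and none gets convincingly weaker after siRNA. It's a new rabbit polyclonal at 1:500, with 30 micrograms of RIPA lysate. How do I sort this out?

My best bet is that the antibody is mostly seeing other proteins, but you need to confirm expression and knockdown before blaming it. Full-length KDM6A is about 154 kDa, so concentrate on that region.

- For antibody specificity, run your lysate beside a known positive such as HEK293T and a KDM6A knockout or deficient line such as MIA PaCa-2. Bands that persist in the negative are nonspecific. Try 1:1,000 to 1:2,000 in 5% milk overnight at 4°C.
- Your line may lack KDM6A, as loss is fairly common in pancreatic cancer. Check its mutation, copy number and expression in DepMap. Stocks can differ, so also run RT-qPCR on yours beside the positive line, including a control without reverse transcriptase. Look at the raw Cts, since percentage knockdown means little near background, and change lines if necessary.
- The knockdown may be weak or sampled too early. Look for at least 70% mRNA loss at 48 hours, and blot at 72 to 96 hours. If it falls short, optimise delivery with a positive control siRNA and try a second sequence.
- The real band may be poorly recovered. Sonicate the lysate before clearing, use a 6 to 8% gel and wet transfer, and try nuclear extract if it remains faint.

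That control blot and the qPCR should settle it within a week. If the positive and negative lanes look alike, switch to a knockout-validated monoclonal, searching under UTX as well, and send the supplier your blot to request a refund.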